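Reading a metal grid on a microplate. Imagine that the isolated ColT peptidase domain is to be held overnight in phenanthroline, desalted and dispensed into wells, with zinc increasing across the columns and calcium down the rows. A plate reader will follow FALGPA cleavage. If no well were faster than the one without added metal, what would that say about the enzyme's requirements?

Such a plate would not rule out either metal. Every well shares one pretreatment, and this domain fails to recover after overnight phenanthroline. After EDTA, zinc and calcium together lift its activity above a substantial residual level. Outcomes are not uniform between laboratories, so test this directly by plating EDTA-treated, phenanthroline-treated and unstripped enzyme side by side, with solvents matched. Give each no metal, zinc, calcium and both, and look for gains over its own no-metal wells. Then run the full grid using whichever chelator lets activity return.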